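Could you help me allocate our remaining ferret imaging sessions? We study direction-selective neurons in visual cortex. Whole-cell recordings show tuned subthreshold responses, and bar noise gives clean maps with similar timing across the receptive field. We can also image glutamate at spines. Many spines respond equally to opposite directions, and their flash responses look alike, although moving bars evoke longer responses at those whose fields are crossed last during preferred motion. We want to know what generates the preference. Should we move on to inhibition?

Matching flash kinetics with longer motion responses toward the exit is what growing receptive fields would produce, because a bar takes longer to cross a wider field. Spatial differences in size, orientation or surround can yield nearly the selectivity of a kinetic gradient. Your whole-cell maps pool overlapping inputs and can conceal all three, so spend the sessions mapping single spines in space and time.

1. Establish each neuron's preferred direction. Outline spines tightly, since combining inputs exaggerates width, and analyze direction-tuned spines separately with motion.

2. Display independent black or white bars perpendicular to the preferred axis, several per field center. Choose an update interval of 20–200 ms from pilots, and continue until both halves of the data agree. Add orientations, because elongation along the path could also explain your long responses.

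3. Average each spine's signal after bar onset at every position in 20 ms bins. Read kinetics centrally, width at half maximum from the peak-time profile, and surround strength, reach and timing from the flanks.

4. Regress those values on field position along the preferred axis, allowing for neuron and ferret.

5. Compare the slopes with your flash and motion data. Size predicts widening toward the exit, whereas orientation predicts long axes rotating from perpendicular to parallel. A kinetic mechanism would put slow inputs at the entry, so your opposite duration trend can support the same preference by another route. Surround gradients can go either way.

6. Add the fitted inputs and predict reserved motion trials at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ) from peak responses R at angles θ from preferred. Give all inputs the same width and recalculate, then repeat for each other property.

Support for this account comes from feedforward models, so trust it only if those predictions hold. Inhibition could still contribute more, and glutamate imaging cannot exclude it.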